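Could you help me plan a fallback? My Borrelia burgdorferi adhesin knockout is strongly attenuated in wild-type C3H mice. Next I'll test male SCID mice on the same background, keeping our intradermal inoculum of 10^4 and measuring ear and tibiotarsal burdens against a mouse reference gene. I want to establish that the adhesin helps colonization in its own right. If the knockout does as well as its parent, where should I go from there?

I would look first at the dose, because you are removing an obstacle while pushing just as hard. Under lenient conditions, a feeble system and a sound one can finish at the same height. Worm researchers see this when mutants that release little neurotransmitter produce normal calcium peaks in muscle, probably through increased muscle excitability. The weakness shows when sustained stimulation makes the test harder.

Your final burden could be as uninformative as that peak, although the mechanism differs. In SCID mice, 10^4 organisms can be enough for a poor colonizer to catch up, probably because tissues support only so many. You might then abandon a real attachment role and write that the adhesin chiefly defeats adaptive immunity.

Don't draw that conclusion from one matched dose. Make your test harder by giving SCID mice 10^3 of each strain, with 10^4 groups alongside. You want the parent to infect dependably and be easy to detect, with the knockout falling behind. If you find that, verify it in about ten new mice per group and include the complemented strain. To say how much immunity contributes, run both hosts at the same doses and test whether the gap in mean log burden differs between them.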